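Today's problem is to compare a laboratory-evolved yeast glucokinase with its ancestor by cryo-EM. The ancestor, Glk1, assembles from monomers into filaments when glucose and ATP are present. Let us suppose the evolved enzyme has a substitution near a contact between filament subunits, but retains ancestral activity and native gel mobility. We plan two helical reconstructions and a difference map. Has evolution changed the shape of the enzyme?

Before we subtract any maps, ask why we expect the evolved protein to form filaments. Its activity cannot tell us, because Glk1 does not need to polymerize to catalyze. Its gel tells us how it migrates, which does not establish what will be in the ice.

Human cystathionine beta-synthase shows how this can go wrong. Its P422L variant can match wild type in apparent oligomeric state, activity and activation, yet ligand-free grids contain only dimers and occasional tetramers. The substitution likely weakens the contacts between dimers. Carrying that example over to glucokinase is an extrapolation, but a changed contact in an enzyme that works unassembled is good reason to check.

So, first, bring ancestor and descendant to the same concentration in the same buffer. Second, prepare each with and without glucose and ATP, and watch for precipitation. Third, take a few cryo-EM micrographs of all four samples under the conditions you intend for collection. This is the step that decides the project. Here the ligand-containing pair is the informative one, since that is where the ancestor should polymerize. Melting curves and a look at the interface can add warnings, but you still need the pictures.

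Fourth, choose your processing. If both proteins show filaments, trace both. If only the ancestor does, a tracer will ignore the evolved molecules, so try picking them individually. Set the blob to monomer dimensions and the box to about 1.5–2 times the longest axis. Add a larger pick for pairs, and impose no helical symmetry. A monomer this small is a demanding target, so inspect the class averages before promising a detailed map.

Finally, remember that differences between a free subunit and a filament subunit can reflect assembly as well as sequence. We will therefore screen first, and commit to two helical reconstructions only if both proteins show filaments under the same conditions.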